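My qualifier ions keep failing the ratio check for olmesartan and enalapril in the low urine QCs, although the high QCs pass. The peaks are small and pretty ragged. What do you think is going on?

Most likely you're counting too few qualifier ions. The weaker transition gets noisy first, so the ratio becomes unreliable at low levels. Inject one low QC six times alongside a matching solvent standard and blank urine. Scatter in both directions points to noise, while a consistent shift only in urine suggests interference.

1. If the solvent standard is ragged too, improve the acquisition. Schedule the transitions and aim for dwell times of 20 to 50 ms, keeping 12 to 15 points across each peak. Optimize each qualifier's collision energy, and try doubling the injection volume. If olmesartan stays weak and you use formic acid, try 1 mM ammonium fluoride instead, which can greatly strengthen sartan signals in positive mode. Check both drugs on your source, since enalapril may not benefit.

2. If both transitions are much weaker in urine, suppression is costing you signal. Move the peaks away from the early salts with a gentler gradient, or clean up and concentrate by polymeric SPE.

3. If the ratio is always off in one direction, look for a coeluting peak in blanks from six donors. Separate it or choose another fragment, avoiding water losses.

Look at the existing integrations before running anything, since inconsistent baselines alone can fail small peaks. Apply the same light smoothing throughout, and take the reference ratio from that batch's calibrators.

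If the qualifiers remain too weak, raise the confirmation limit to the lowest level that passes reliably rather than widening the tolerance.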